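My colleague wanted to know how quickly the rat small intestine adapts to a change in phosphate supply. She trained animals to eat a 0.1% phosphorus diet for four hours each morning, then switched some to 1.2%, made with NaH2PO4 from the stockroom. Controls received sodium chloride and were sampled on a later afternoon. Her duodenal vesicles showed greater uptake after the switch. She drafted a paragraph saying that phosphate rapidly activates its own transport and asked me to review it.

Most people would reach for the same bottle and the same sodium control. However, about four fifths of that salt sheds a proton at blood pH, giving her supplemented animals some 280 mmol of extra acid per kilogram of food. Sodium chloride provides no equivalent. Her paragraph should report only that uptake was higher on the NaH2PO4 diet.

The essential repair is to match the pH of the foods. She can estimate the molar proportion of dibasic salt from 1/(1 + 10^(pKa − pH)), taking pKa as about 7. A starting recipe for pH 7.2 is 41.3 g K2HPO4 and 17.7 g NaH2PO4 in each kilogram. She should then measure identically made water slurries of the finished blend and base, adjusting until they coincide.

This recipe introduces close to 2% potassium, so she must total both cations and balance them or add controls. Urine pH and blood bicarbonate will reveal whether the animals still carry different acid loads.

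Next, all groups need the same feeding window and time to sampling. Restricted feeding can flip the chronic response to acidic food, and a long fast can hide plasma differences. She should also convert switch-day food consumption into phosphorus eaten, because rats on low phosphate can eat over half as much again.

Reduced kidney uptake and increased urinary phosphate will confirm that the treatment worked. She should keep measuring transport itself, since blots may not reflect it, and make no claims about the paracellular route.

The deciding experiment sets her base, acidic and blended diets alongside one another with cations controlled. An increase on both high diets supports phosphate, while an increase on the acidic one alone points to the formulation. Such increases have not been reproduced with matched diets, but that rests on little evidence, other labs' findings vary, and no mechanism is known. She needs to check it in her own rats.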